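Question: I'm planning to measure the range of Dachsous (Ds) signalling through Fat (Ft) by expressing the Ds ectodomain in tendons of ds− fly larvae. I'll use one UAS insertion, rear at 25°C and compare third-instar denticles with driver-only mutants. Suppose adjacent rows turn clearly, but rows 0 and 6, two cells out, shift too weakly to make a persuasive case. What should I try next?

Best answer: Consider what separates your groups: the whole business of overexpression, of which signalling is one part. Whatever accompanies a treatment gets included in its apparent effect, and replication only makes that mixture more precise. Microbiologists can be fooled this way when the sugar used to induce a gene rescues a mutant all by itself.

Your equivalent of the sugar is everything the transgene does besides engaging Ft. More larvae alone might therefore make you confident of an exaggerated range.

Weak distant shifts can occur with no Ds–Ft signalling at all, for reasons nobody has established. Next, cross the same driver and insertion into ft− animals, and raise ft− driver-only larvae as their separate baseline. Score at least five per genotype blind, using the variance to decide how many more you need. Count rows 0 and 6 only if they move toward the source more in ds− than in ft−, each measured against its own baseline, and their intervening neighbours respond too.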